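Half a gram of dry, alkali-treated cellulose can sit in a warm grafting mixture for two hours and gain almost no polymer. Swell it in water beforehand and it reacts well. Drying probably closes the tiny passages through which the chemicals must travel.

Biologists staining RNA in tadpole tails face a door that closes by itself. Amputation opens the notochord, the tail's supporting rod, and healing reseals it. The fading stain mimics a gene switching off. In each case, an apparent measure of activity also depends on whether there is a way in.

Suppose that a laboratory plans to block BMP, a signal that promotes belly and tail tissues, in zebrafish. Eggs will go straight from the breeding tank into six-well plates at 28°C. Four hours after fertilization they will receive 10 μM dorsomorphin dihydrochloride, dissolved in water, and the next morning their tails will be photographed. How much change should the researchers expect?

Once again, something stands between a reagent and its destination, and whatever is kept out cannot act. The fish's transparent envelope, the chorion, is the counterpart of the shrunken pores and sealed wound. The tails may well look only mildly affected, making BMP seem less important than it is.

Analogy cannot tell us which molecules a chorion admits. For this particular salt and dose, however, one laboratory reports a much weaker effect in intact eggs, probably because entry is restricted.

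The researchers should remove the chorions first, from controls too. At three hours, they should apply the enzyme mixture pronase at 0.5 mg/mL until the first envelopes collapse, wash three times, and keep the embryos submerged on agarose. The same dose should then shift development moderately towards dorsal tissues, with tail defects the following day.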